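To measure free cysteine in cells, analysts often trap the amino acid with a capping reagent. But the reagent also draws cysteine out of a reversible complex, so the free amount reads high.

Yeast geneticists gauge the trimming of broken DNA by staining a protein that coats single strands. That protein also forms unexplained clumps, even without trimming, so whole-nucleus brightness should exaggerate the process. Both totals include more than their names admit.

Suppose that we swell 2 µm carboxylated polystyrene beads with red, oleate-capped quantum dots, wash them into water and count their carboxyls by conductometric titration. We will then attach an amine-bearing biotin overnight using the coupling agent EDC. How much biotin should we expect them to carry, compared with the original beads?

Titration counts everything a proton can reach, and so broad a tally overstates any one part. Couplable carboxyls correspond to free cysteine or trimmed DNA, and groups closed to biotin supply the surplus. The titration will promise too much.

How much is a fact peculiar to these beads. Though oily, the dots gather at the surface, probably blocking carboxyls while their oleate adds titratable groups. Expect roughly a third of the original capacity, even if the titrated count rises.

For a usable figure, test loaded and original beads side by side. Couple a saturating dose of an amine bearing a pyridyl disulfide, wash, and release its reporter with 4 mM TCEP for 45 minutes. Spin out the beads and read the liquid at 343 nm.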